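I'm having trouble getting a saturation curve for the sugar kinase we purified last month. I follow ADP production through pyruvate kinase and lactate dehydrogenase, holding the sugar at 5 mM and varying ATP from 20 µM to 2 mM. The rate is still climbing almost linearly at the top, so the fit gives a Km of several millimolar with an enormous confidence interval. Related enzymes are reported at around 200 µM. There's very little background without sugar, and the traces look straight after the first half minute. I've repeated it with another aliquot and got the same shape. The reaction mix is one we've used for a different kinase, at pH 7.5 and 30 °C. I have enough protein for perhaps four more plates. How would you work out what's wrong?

My best bet is that the borrowed mix is raising the apparent Km. Your low background makes contaminating ATPase unlikely, and limiting coupling enzymes would flatten the curve. I'd consider these causes, in order:

1. The mix contains a competitor or too little available magnesium. Phosphate, sulfate and high salt can weaken ATP binding, while EDTA and citrate tie up magnesium. Try 50 mM HEPES, 50 mM KCl, 10 mM MgCl2, 1 mM PEP and 0.2 mM NADH. Use glycerol stocks of the coupling enzymes, since ammonium sulfate suspensions are an easily missed source of sulfate.

2. The sugar concentration is wrong for this enzyme. Subsaturating sugar can raise the apparent ATP Km, as can substrate inhibition. Compare 0.5, 5 and 25 mM, then use the best level.

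3. The ATP stock is weaker than labeled. Make a fresh, neutralized stock and check it at 259 nm, using 15.4 per mM per cm. Degraded ATP would also cause a large initial NADH drop, so look at that first half minute.

4. The Km really is millimolar, or the enzyme prefers another donor. If nothing else helps, try GTP, which pyruvate kinase can also recycle, though you may need more coupling enzyme.

Check the recipe and ATP stock first, since that costs no protein. Then use part of one plate to compare the old mix, fresh mix and three sugar levels, each in duplicate at 0.2 and 2 mM ATP. That tenfold step should raise the rate about 1.8-fold if Km is 200 µM, versus sevenfold if it is 4 mM, so look for the condition that shrinks the ratio.

Use the second plate for a full curve in the best condition, extending to 15 mM ATP with magnesium kept 5 mM above ATP. Confirm that doubling the coupling enzymes leaves the top rate unchanged. If it still won't saturate, report kcat/Km from the initial slope and a lower limit for Km.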